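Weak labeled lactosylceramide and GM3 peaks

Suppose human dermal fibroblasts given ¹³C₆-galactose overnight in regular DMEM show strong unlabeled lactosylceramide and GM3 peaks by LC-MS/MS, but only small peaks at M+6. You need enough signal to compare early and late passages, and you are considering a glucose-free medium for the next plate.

Widen the acquisition first. In these cells, the bulk of labeled lactosylceramide and GM3 has two heavy hexoses and sits at M+12, even in high glucose. An M+6 method sees under a third of the labeled material. Taking glucose away may weaken labeling further, although the size of any loss is unsettled.

Run the next plate in ordinary 25 mM glucose DMEM supplemented with 2.5 mM tracer. Acquire singly charged precursors at +6.02 and +12.04 for each lipid, and compare passages using their combined area.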